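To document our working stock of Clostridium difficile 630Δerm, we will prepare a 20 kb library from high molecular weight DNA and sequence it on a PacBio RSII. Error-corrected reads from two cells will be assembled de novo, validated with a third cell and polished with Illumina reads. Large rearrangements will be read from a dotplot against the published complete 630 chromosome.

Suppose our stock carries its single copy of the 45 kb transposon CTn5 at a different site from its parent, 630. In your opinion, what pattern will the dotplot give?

At 45 kb, CTn5 is longer than the library inserts, so its placement depends on reads crossing each end into flanking DNA. With a single copy and reads many kilobases long, both junctions should be well anchored. Could the reference have misplaced it instead? That would require false joins around a large, single-copy element in a finished chromosome, whereas misassemblies usually arise at long repeats. CTn5 is also a mobile element, so relocation is unsurprising. There is no good reason to doubt the reference here.

With 630 on the horizontal axis, expect a long main diagonal and one short, displaced segment covering 45 kb, roughly 1% of the chromosome. Its horizontal coordinate marks the original site and its vertical coordinate marks the new one. It will run parallel to the diagonal if orientation is preserved, or slope the opposite way if reversed.

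The main diagonal will have a horizontal gap at the vacated site and a vertical gap at the insertion. Between them it will be offset by 45 kb, returning to register afterwards.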